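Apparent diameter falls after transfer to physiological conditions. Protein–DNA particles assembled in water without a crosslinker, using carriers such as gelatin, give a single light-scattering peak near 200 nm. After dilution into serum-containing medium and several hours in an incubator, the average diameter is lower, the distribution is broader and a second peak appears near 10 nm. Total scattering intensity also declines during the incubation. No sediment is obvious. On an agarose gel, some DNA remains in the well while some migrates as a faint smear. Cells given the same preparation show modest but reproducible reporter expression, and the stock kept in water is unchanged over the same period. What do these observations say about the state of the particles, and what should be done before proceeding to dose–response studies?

The particles are most likely coming apart in the medium. Salt screens the weak attraction between gelatin and DNA, pH 7.4 reduces gelatin's positive charge, 37 °C loosens its physical junctions, and serum proteins compete for binding. Falling intensity without sediment, alongside a stable water stock, fits dissociation.

The 10 nm peak is probably mostly serum protein, which becomes more prominent as particle scattering fades, so the lower average does not demonstrate compaction. DNA in the well suggests that some remains complexed, while the smear suggests partial release or nuclease damage. Modest expression could come from a surviving fraction or from early uptake.

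Before any dose–response work, follow size and count rate at fixed attenuator settings at 0, 1, 4 and 24 hours. Compare water, buffered saline and complete medium at 25 and 37 °C, each with a blank. Loss in saline implicates salt or pH, loss only on warming implicates melting, and extra loss in serum implicates competition or enzymes. Run the samples on a gel beside identically treated naked plasmid, with and without release by SDS and proteinase K. Add EDTA at collection so that degradation stops there.

If dissociation is confirmed, stabilise the particles. For type A gelatin, I would assemble at 37 °C, then apply four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C, which is thought to gel the complexes. Protection is partial and may vary with formulation, so repeat the time course. If that falls short, or for other proteins, try light EDC crosslinking, screening roughly 0.05 to 0.5 mg/mL in MES at pH 5.5 for 30 to 60 minutes, then quenching and dialysing. Choose the lowest level that survives your exposure time, since EDC can bond DNA to protein and hinder release. If expression suffers, condense the DNA with protamine at 1 to 2 times its weight instead. Where serum alone is responsible, a 2 to 4 hour serum-free exposure may suffice.

Proceed once scattering is reasonably steady, the recovered plasmid is intact and expression exceeds a naked DNA control. If you keep the present formulation, fix the time between dilution and dosing, and report dose as total DNA added.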